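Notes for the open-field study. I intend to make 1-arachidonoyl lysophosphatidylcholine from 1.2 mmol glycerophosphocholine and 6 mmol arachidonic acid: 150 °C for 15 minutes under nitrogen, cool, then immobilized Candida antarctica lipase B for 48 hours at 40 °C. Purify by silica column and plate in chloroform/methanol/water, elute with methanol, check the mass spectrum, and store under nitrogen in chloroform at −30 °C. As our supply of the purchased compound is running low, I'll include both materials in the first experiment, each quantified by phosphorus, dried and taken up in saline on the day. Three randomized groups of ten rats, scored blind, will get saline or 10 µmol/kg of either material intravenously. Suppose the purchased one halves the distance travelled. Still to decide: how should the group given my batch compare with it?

Let's follow the arachidonoyl chain. Its harshest moment is the 150 °C step, where four cis double bonds could oxidise or isomerise. But it spends only fifteen minutes there under nitrogen. Oxidation needs oxygen, and substantial thermal isomerisation generally needs higher temperatures or much longer. Two days at 40 °C are mild if we keep air out, and chromatography then removes free acid, starting material and any diacyl product. Phosphorus would count oxidised lipid as good material, but we would need to lose tens of percent to shift the response clearly, and that should show in the spectrum as added oxygen or shortened chains. A potent trace contaminant is conceivable, but the familiar PAF-like ones come mainly from oxidised two-chain phospholipids, which we have separated away.

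Next, the chain can migrate between glycerol positions on silica or in solution, which the molecular mass won't reveal. However, the lipase favours the primary position, and equilibrium also favours the 1-acyl form, by roughly nine to one. The purchased compound drifts towards the same mixture. A difference of around ten percent at most would disappear within the scatter of open-field behaviour.

Now both preparations are dried, freed of solvent and taken up in saline on the same day. As lysolipids, they disperse readily. We inject about 5.4 mg/kg, and in the blood each binds albumin and meets the same enzymes and tissues. However quickly it is cleared or converted, that happens equally to both, provided the interval before testing is the same.

We should therefore expect your batch to cut distance travelled to about half the saline value, with no clear difference from the purchased material. With a clean spectrum and matched phosphorus doses, the comparison is sound as planned, and that result would support switching to your own supply.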